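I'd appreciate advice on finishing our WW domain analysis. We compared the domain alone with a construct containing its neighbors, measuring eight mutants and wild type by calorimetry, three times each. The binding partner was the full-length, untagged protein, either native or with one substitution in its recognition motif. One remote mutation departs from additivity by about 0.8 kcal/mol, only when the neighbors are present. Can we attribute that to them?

Yes, provided it clears your error. Such attributions need a longer-ligand check when they rest on a minimal labeled peptide, whose couplings can vanish upon extension. You used the whole untagged partner, so the ordinary comparison applies.

For each construct, multiply the two single-mutant Kds, divide by the product of the wild-type and double-mutant Kds, and take RT times the natural logarithm. Specify that negative means extra weakening. Subtract the isolated value from the multidomain one, propagate your replicate errors, and report the difference as the neighbors' effect with this partner.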